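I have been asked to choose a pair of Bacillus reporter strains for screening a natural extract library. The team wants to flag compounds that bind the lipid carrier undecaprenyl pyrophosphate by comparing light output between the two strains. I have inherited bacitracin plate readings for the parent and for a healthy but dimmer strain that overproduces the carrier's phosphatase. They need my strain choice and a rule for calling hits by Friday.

My hit rule only works if the strain difference reflects the target. Phosphatase overproduction can halve light nonspecifically in healthy cells, so selecting dimmer wells could fill our list with unrelated compounds.

I will propose a phosphatase deletion, since accumulated target may discriminate better. I will titrate each extract, scale each strain's curve to its own range and call hits by a lowered half-maximal dose. Because this has worked inconsistently between labs, I must first confirm that bacitracin's curve shifts while that of mersacidin, which binds lipid II, stays put. Until then, my choice is provisional.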